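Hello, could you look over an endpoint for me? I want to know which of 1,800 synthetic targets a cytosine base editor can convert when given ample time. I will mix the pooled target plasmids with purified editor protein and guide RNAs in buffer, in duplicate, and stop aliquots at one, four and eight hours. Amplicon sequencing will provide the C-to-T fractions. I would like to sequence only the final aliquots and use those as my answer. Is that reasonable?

Yes, the final aliquots suit your question.

Late sampling causes trouble in growing pools of human leukemia cells that constitutively express a cytosine base editor. There, average editing falls and replicates agree less from about three weeks after infection, so one pools days 10–17. Whether that reflects editor toxicity or the unrelated expansion of weakly expressing subclones, it requires some cells to outgrow others. Your reaction consists of purified components in buffer. Nothing reproduces, and converted plasmids stay in the tube, so conversion rises or levels off.

Run both reactions for eight hours, stop them and purify the DNA. Amplify with a uracil-tolerant polymerase, as usual for DNA deaminated in vitro, and sequence the products. Apply your normal read-depth filter, then divide C-to-T reads by total reads at each target cytosine and summarize the duplicates.

Adding the earlier aliquots would only mix less complete reactions into an endpoint measurement. Sequence the two eight-hour samples and report their conversion fractions.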